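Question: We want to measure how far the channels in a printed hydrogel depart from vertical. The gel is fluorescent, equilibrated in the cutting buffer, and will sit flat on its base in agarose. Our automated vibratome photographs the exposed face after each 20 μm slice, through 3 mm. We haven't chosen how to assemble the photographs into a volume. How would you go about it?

Best answer: Swelling is the usual concern with hydrogels, but yours has already equilibrated in the bath solution.

Think instead about what defines vertical when each depth is recorded at a different moment. If the sample or image shifts slightly in the same direction each time, the assembled object slants without any visible break. Serial two-photon volumes can accumulate a few hundred microns in this way, probably from the push of the blade. That is reason to test your machine, where such movement would look like a printer laying each layer off centre. Stage readings would miss movement of the block, while aligning on the channels would erase real printing errors.

Build a reference into the agarose. Disperse fluorescent agarose beads that span several slices, say 120 μm across for your spacing, with a few hundred visible per photograph. However a sphere is turned, its slices line up on one vertical axis. Locate the centres, discard poor fits, and link nearest neighbours in consecutive images. Estimate all the offsets in a single fit weighted by centre uncertainty, leaving some beads out. Assemble the volume with those offsets removed, and confirm that the unused beads have no common slant before measuring channels.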